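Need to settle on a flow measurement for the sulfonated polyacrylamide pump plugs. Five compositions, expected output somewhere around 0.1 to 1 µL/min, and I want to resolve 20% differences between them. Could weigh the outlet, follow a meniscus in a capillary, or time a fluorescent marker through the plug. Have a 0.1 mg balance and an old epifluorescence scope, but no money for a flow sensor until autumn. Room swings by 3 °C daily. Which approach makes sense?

Follow the meniscus. It measures delivered volume directly and costs almost nothing. In a 0.5 mm bore capillary, your range gives about 0.5 to 5 mm/min, so ten minutes with a ruler and phone time-lapse will comfortably resolve 20%.

Mount a clean capillary horizontally, level with the inlet reservoir surface, and calibrate its bore by weighing a measured length of water. Use degassed buffer and keep the electrodes in vented compartments, with a stiff gel bridge into the closed outlet side, because electrolysis gas reads as flow.

Keep that closed volume below about 1 mL and put the rig in a foam box. A millilitre of water expands about 0.2 µL per degree, so your daily swing then hardly matters. Record field-off drift before and after each run, and reverse polarity to check symmetry.

Test at least four independently cast plugs per composition in shuffled order, since casting will probably dominate the scatter. Report flow per unit current and per unit field, as the conductivities will differ.

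Weighing is a good cross-check for the fastest plugs, collecting under oil for an hour, but the slowest give only 6 mg in that time. I'd skip the fluorescent marker, whose speed depends on its charge and interactions with the gel.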